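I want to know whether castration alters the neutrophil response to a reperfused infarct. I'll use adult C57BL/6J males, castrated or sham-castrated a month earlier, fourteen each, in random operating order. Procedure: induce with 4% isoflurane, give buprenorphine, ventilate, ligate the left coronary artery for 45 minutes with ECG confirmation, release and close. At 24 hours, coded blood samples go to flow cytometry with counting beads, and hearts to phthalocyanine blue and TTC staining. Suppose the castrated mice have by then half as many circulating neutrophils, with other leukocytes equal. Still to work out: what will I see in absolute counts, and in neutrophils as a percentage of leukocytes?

The two readouts differ because neutrophils are part of their own denominator. As a rough estimate, a sham-castrated mouse a day after infarction might have 1,500 neutrophils and 3,500 other leukocytes per microlitre, making 30% neutrophils. Halving them gives 750 out of 4,250, or about 18%. In general, a starting fraction p becomes p/(2 − p).

Could the surgical response push the percentage so high that it hides the difference? That would take neutrophils dominating the blood: at 90%, halving them only brings you to 82%. Mouse blood is lymphocyte-rich, though, and even with postoperative neutrophilia and stress lymphopenia, roughly 20–50% is more likely at 24 hours. The early surge may have passed, but your supposed difference is already the one present at sampling.

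I also considered whether counting could compress the difference. A 50 μL aliquot would contain roughly 75,000 versus 37,500 neutrophils. Acquiring a tenth of that, with a couple of thousand beads, gives counting errors of about 3%, against a 50% effect. Ordinary dilution and flow rates keep coincident events rare, and both groups have nearly the same total cell load for the antibodies to stain. Drawing blood before injecting the blue pigment keeps those particles out of the sample.

You should therefore see absolute neutrophil counts about 50% lower in the castrated mice, with other leukocyte counts unchanged and total leukocytes down roughly 10–25%. The neutrophil percentage will also fall clearly, but by less than half: 20% becomes 11%, 30% becomes 18%, and 50% becomes 33%. Lymphocyte and monocyte percentages will rise despite unchanged numbers, so use the bead-based counts as your main measure.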